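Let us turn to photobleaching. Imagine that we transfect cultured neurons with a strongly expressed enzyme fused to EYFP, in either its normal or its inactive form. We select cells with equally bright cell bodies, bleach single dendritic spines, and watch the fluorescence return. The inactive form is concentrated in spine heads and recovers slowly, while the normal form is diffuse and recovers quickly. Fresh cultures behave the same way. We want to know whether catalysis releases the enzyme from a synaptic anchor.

A microscopist would notice that we matched brightness in the cell body but measured in a tiny compartment packed with EYFP, a protein that weakly dimerizes. Weak association matters more as concentration rises. If the active enzyme keeps its own level in spines low, only the inactive one may become crowded enough for EYFP to hold it there. Our anchor could depend on the label.

You may object that both forms carry EYFP. They do, but at different local concentrations. And each fresh culture simply repeats that arrangement. Bleaching tells us how slowly molecules exchange, without telling us what holds them.

So the decisive experiment is to change the label on both proteins. Confirm which variant is in the plasmid, then substitute an unrelated monomer, say mCherry, with the same promoter, the same linker and the same point of attachment. Establish that the normal enzyme still works. Now examine all four constructs at similar expression in independent cultures.

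Before bleaching, draw a profile from the dendrite into the spine. Take mean head intensity minus background, and divide by mean shaft intensity minus background. Since heads and shafts differ in thickness, compare that with the same ratio for a soluble fill. Then repeat the bleaching, comparing mutant with wild type within each color. Does the difference exceed culture-to-culture variation under both labels? If the enzyme has a known carrier, image it in another channel to check for buildup and shared movement.

If the difference holds, go and study anchoring, along with entry and removal. If it disappears, call it a probable tag artifact and keep it out of your model. Remember that mCherry can misbehave too, so let a monomerized EYFP arbitrate.

We have little evidence on how common such artifacts are, and dimerization remains a suspected cause. Until you test, your finding describes that one fusion.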